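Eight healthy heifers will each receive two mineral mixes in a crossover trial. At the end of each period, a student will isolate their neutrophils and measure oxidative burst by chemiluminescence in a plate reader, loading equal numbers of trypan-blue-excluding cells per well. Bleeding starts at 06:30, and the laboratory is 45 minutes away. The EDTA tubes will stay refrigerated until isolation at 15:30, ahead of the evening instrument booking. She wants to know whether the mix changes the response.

**Question 1. Will equal cell numbers and using each heifer as her own control make the readings trustworthy?**

They will not, because the blood waits nine hours. Bovine neutrophils undergo apoptosis in the refrigerator, whichever instrument later reads them. Expect about a fifth to be dead or dying at six hours and a third or more to be apoptotic by twelve, with burst reduced from about six hours. Early apoptotic cells still exclude trypan blue, so equal counts need not mean equal numbers of healthy cells. A crossover removes stable differences between animals, but it would still compare deteriorated samples. Switching to ACD would not buy time.

**Question 2. How should she arrange the day?**

She should start isolation by 09:30, three hours after the first bleed, and move the instrument booking to follow it directly. The bleeding window is 180 minutes minus packing, travel, handover and a safety margin. With 10, 45, 10 and 25 minutes for these, she has 90 minutes and must finish by 08:00. If she has to stay at the farm, someone else must deliver and process the tubes. She should split the group if it will not fit, hold the time since feeding constant, and record and balance delays across mixes in both periods. Glucose in the medium should be fixed and reported. It raises burst and might mask an impairment, so running 0 and 7.2 mM is worth considering.

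**Question 3. How can she confirm that the schedule works?**

The limit rests on little data and is not a sharp boundary, so she should process paired tubes immediately and at her longest delay. Alongside the plate assay, she should stain aliquots with a granulocyte marker, annexin V and propidium iodide for flow cytometry, excluding only debris by scatter. Viability equals double-negative neutrophils divided by all neutrophils. She should count how many preparations reach 80%, and in the trial itself plot burst against delay.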